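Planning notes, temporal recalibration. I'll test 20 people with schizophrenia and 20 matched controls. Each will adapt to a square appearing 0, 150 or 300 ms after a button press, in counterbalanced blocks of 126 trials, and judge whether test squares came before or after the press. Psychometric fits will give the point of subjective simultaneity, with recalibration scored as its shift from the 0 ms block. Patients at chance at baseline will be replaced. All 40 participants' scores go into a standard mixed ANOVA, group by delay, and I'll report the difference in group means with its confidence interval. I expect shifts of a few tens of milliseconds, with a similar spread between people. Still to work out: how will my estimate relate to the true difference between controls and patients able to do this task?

Your score tracks movement of the point where "before" and "after" answers balance. A fixed response preference or sensory lag cancels when you subtract the 0 ms block. A preference that changes with delay would count as recalibration, which matters for the mechanism but leaves the measured group difference valid. If the groups truly recalibrated equally, your estimate would scatter around zero.

A few extreme scores could pull a mean of 20, but it would take a 200 ms outlier to move it by 10 ms. With shifts and spreads of a few tens of milliseconds, that mostly means a failed fit, and replacing patients at chance removes the likeliest source. Ordinary extremes fall in either direction and widen the interval without systematically biasing the mean. Replacement does narrow the population, but to the one you are asking about.

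Your estimate should therefore be approximately unbiased for the difference between controls and patients able to do the task. Taking a rough SD of 30 ms, its standard error is about 9.5 ms and the 95% interval about ±19 ms. Intervals built this way will cover the truth about 95% of the time, so the analysis stands, although a 10 ms difference would usually go undetected.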